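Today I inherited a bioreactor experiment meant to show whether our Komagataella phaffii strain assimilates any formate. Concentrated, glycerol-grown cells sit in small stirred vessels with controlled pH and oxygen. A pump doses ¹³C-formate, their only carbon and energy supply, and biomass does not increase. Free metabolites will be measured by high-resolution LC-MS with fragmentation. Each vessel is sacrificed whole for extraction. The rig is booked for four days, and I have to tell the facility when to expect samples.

With a pump doing the work, I am tempted to run all four days. But keeping formate available does not guarantee that cells can afford to assimilate it. Its oxidation gives only one NADH, and incorporation uses both reductant and ATP. Resting cells probably starve on it, after which old biomass replaces the labelled carbon in their free pools. Most metabolites, methionine perhaps excepted, may carry less label on day three than on day one. Better mass resolution cannot recover that.

So my plan is as follows.

1. I will stop the main vessels near 24 hours, during active consumption. Spare vessels can be stopped at 2 hours to locate entry points and at 72 hours to measure any loss.
2. I will check the supernatant every 5 to 12 hours. With pumped dosing, specific consumption is (previous concentration + formate added per volume − present concentration)/(interval × cell density), allowing for volume changes. A steep fall means that I harvest straight away.
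3. I will run replicate vessels and matched ones on unlabelled formate. Cells get quenched in 60% methanol at roughly −27 °C, rapidly filtered, and extracted with hot 75% ethanol.
4. I will correct for any unresolved natural isotopes apart from the analyte's own carbons, normalise the isotopologue areas to sum to one, and take control M+0 minus labelled M+0. Ions whose controls miss theory by over 5% are out. A real difference has to exceed the measured control error as well as vessel-to-vessel scatter.
5. I will start with serine and methionine, requesting product ions that have lost the carboxyl carbon. Label retained there supports direct incorporation, since refixed ¹³CO₂ could explain carboxyl label alone.

Evidence for the timing is sparse, and the energy shortage is an inference. Our reactors could shift the peak, so that late vessel is worth keeping.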